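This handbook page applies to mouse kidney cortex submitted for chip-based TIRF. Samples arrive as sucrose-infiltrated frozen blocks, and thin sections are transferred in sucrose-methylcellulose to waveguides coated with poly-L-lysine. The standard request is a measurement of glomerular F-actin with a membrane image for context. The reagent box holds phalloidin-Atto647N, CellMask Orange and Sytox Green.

1. Mount consecutive sections on two chips and never let them share liquid. This matters most, because phalloidin plus CellMask leaves bright deposits that can be counted as actin. Phalloidin alone does not, and substituting Atto565 is no remedy.
2. Wash in PBS at 37 °C three times, for 10 minutes each, to uncover binding sites.
3. Apply phalloidin at about 1:100 to the first chip and CellMask at 1:2,000 to the second, in PBS for 15 minutes at room temperature. Remove free dye with two 5-minute washes.
4. Add Sytox Green at 1:500 to both for 10 minutes, wash twice and mount. Nuclei let you match glomeruli, though not colocalize fine features.
5. Bleach the membrane chip through its waveguide until off-tissue brightness stops falling, then acquire. This reduces background from dye bound to the chip.
6. Inspect the empty waveguide around the actin section for spots. The deposits are poorly characterized, so if spots appear without CellMask, investigate other causes before measuring anything.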